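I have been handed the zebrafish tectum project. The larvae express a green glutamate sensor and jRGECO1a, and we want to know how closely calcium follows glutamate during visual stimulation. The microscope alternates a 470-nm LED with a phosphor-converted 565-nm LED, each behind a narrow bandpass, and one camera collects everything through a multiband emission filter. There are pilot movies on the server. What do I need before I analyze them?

I should put a 450-nm longpass in the 565-nm excitation path before trusting any red frame. That kind of LED also emits near 425 nm, where its bandpass may no longer block. Violet light would excite the glutamate sensor, and the emission filter would pass the resulting green light into my calcium frames, diluting ΔF/F and possibly inflating zero-lag correlation.

The size of this effect is not established, so I will compare the LED and filter spectra, then image a green-only larva with and without the longpass. If the 565-nm frames dim beyond ordinary transmission loss, the pilots need repeating.

Only then can I tackle the other direction, since blue light excites jRGECO1a directly. I will image purified green protein, red protein and buffer at our powers and exposures. For the red protein, the slope of blank-subtracted F470 against F565 gives C. Before computing ΔF/F, I will apply F470(corrected) = F470 − C × F565, unless the contamination is too small to justify the added noise. A negative zero-lag dip in the cross-correlation would suggest I subtracted too much.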